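A modification meant to abolish something often only reduces it, and a sensitive measurement picks up what survives.

The Y512A mutant of the CLC-0 chloride channel supposedly keeps its slow gate open, so that its fast gate can be studied alone. Yet the slow gate still shuts frequently. Its briefer closures are counted as fast ones, making the fast gate seem less often open than it is.

Likewise, glycoproteins are oxidised with periodate to make "sugar-free" controls for sugar-binding receptors. Some sugars resist, and binding can even rise, possibly because inner ones become exposed. The mechanisms differ, but in both cases an effect of the supposedly absent component is attributed to something else.

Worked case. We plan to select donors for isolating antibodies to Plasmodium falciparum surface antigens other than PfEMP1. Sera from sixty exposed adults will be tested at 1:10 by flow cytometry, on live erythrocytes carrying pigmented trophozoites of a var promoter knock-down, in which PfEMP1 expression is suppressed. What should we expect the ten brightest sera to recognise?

The screen treats suppressed expression as absence. The knock-down corresponds to the mutation or the oxidation, and any PfEMP1 still displayed to the lingering closures or resistant sugars. Expect a mixture of specificities, since roughly half the binding to such cells probably targets PfEMP1. Some donors could be selected for the very antibodies we meant to avoid.

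Unlike long channel closures, this signal cannot be edited out of the record, so remove it from the cells. Screen on a matched knockout of the trafficking protein SBP1, or incubate the knock-down with 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, then inhibit and wash. Trypsin's selectivity depends on dose: most PfEMP1 variants are cut at this concentration, whereas RIFINs, among the desired targets, reportedly survive it but are cut at 1 mg/mL. Confirm their survival by Western blot, and rank donors on the treated cells.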